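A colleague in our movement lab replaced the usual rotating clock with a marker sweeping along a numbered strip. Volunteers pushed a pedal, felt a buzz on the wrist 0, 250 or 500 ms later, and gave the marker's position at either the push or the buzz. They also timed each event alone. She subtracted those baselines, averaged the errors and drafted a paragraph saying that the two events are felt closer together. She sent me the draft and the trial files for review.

The averages cannot support that paragraph yet. The strip serves as a clock, and volunteers may sometimes give its reading for the wrong event, even in separate judgment blocks. Each mean then moves inward by roughly the error rate times the delay. A 4% rate at 500 ms yields about 20 ms with perception unchanged. Individual trials help separate these explanations, so I recommend the following.

1. Express all reports relative to the push. Keep those near the other event, since trimming can miss mistakes and delete real, intermittent binding.

2. Fix each person's distributions from their baseline mean errors b and variances v. At delay d, the push is A ~ Normal(bA, vA) and the buzz is O ~ Normal(d + bO, vO). These densities, fA and fO, form the null model.

3. Fit the essential rival, a false-report mixture. Push reports follow (1 − p)fA + p·fO, and buzz reports follow (1 − p)fO + p·fA, with one p per person.

4. Fit causal inference with a free prior c, approximating likelihoods from about 100,000 simulated pairs. Compute D = O − A − μ, V = vA + vO + s² and q = cL/[cL + (1 − c)/T], where L is the Normal(0, V) density at D. The integrated estimates are A + D·vA/V and O − D·vO/V. Probability matching reports these with probability q, and otherwise the raw signals. Model averaging weights integrated and raw values by q and 1 − q. Use s = 10 ms and T = 250 ms. Start with expected delay μ = 0, which her three delays allow her to free later.

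5. Maximize each person's likelihoods and compare AIC, counting gaps below about 2.5 as ties. Simulate her delays and trial counts to check that parameters and models can be recovered.

6. Commit before fitting to showing group results with and without people favoring false reports. Report p and how many people each model fits best.

Even a winning mixture would not prove that binding is absent.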